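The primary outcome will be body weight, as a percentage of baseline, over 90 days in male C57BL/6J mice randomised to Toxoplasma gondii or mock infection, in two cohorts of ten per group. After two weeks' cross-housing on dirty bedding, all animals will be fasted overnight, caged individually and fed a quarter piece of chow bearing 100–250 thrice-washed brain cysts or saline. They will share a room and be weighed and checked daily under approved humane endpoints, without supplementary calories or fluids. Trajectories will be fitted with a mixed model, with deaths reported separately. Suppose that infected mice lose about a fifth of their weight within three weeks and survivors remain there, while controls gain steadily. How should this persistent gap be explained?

Fasting, dirty bedding, single caging and daily handling can all affect weight, so we will first consider whether they could account for the gap. To do so, they would have to act selectively on infected mice, yet the randomised controls undergo the same procedures in the same room and gain steadily. Weight lost in an overnight fast is normally recovered within days. The trace of brain material remaining with thrice-washed cysts, eaten once, is likewise no plausible cause of a 20% deficit lasting months.

The mixed model will estimate the size and persistence of the difference, and we will check its agreement between cohorts. Deaths will be reported alongside it, since losing the sickest animals would tend to make survivors' weights understate the effect. Weight alone will not separate reduced intake from altered metabolism, or fat loss from muscle loss.

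We will therefore attribute the gap to Toxoplasma infection, which causes acute weight loss followed by sustained wasting, with survivors failing to recover during the chronic phase.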